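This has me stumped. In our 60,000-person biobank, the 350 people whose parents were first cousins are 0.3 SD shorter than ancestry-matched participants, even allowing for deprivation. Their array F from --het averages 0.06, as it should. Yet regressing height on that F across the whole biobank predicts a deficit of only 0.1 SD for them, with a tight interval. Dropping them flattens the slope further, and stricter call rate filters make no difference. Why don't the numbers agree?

Your biobank slope is most likely diluted. Among outbred people, --het F mostly reflects chance homozygosity at common SNPs and ancestry, which say little about the rarer recessive variants thought to reduce height. That noise averages out in your 350, so their mean F looks right, but it flattens a regression on individual values. Dropping them removes much of the real signal, and call rate filters cannot help.

- Call runs of homozygosity over 1.5 Mb with PLINK --homozyg on unpruned, directly genotyped SNPs and regress height on the genome fraction they cover, F_ROH. I would expect a steeper slope. The ratio var(F_ROH)/var(F), after adjusting both for your covariates, estimates the dilution: a value near one third would explain the whole gap. F_ROH may not do better in every population, so fit both together and check that it carries most of the effect.
- If a gap remains, suspect some social confounding, since deprivation scores miss childhood diet and migration history. Match within community and birthplace, or compare siblings if you have enough.
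- Allow for chance too. With 350 people, your 0.3 SD has an interval of at least 0.2 to 0.4, so the true gap may be smaller.

If the check holds, I would report the F_ROH slope, with the cousin comparison as support. If you must keep --het, calculate it on LD-pruned SNPs within ancestry groups and treat the slope as a probable underestimate.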